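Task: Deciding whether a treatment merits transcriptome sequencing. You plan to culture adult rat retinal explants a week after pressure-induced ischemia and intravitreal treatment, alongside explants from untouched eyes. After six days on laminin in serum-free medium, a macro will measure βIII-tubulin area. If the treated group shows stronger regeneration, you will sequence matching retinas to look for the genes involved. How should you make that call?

**Problem:** Greater area need not mean more axons. Ischemic, injected retinas put out more glia, with tubulin-expressing ones numbering dozens per explant instead of a handful. Their contribution to area is undetermined, and you could end up sequencing for a regenerative effect that is partly glial.

**Fix:** Label GFAP and nuclei alongside tubulin. With group identities hidden, count tubulin-positive, GFAP-negative fibers passing 200 µm from the edge over the full perimeter. Trace axons along glia, since blanking GFAP pixels loses them. Log glial outgrowth and double-positive cells separately. Such counting is in everyday use, although this advice has no paired test against area behind it.

**If you need the macro:** Co-stain several retinas per group, with single-stain bleed-through controls. Measure area with and without glial signal, retaining traceable axons and treating labeled cell bodies and unresolved overlaps as possibly glial. This reveals possible contamination, but not what provoked it. Keep the macro only if that signal is negligible in every group and its removal leaves the group difference unchanged.

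**Decision:** Otherwise, let axon counts determine whether you sequence, using vehicle-injected ischemic eyes as the treatment comparator.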